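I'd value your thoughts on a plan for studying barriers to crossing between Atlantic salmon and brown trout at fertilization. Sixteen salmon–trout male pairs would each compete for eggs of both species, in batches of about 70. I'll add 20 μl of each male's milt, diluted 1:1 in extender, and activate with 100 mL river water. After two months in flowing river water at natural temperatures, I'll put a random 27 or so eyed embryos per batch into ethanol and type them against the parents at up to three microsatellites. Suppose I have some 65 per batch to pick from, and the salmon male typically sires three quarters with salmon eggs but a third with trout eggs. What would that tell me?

It would tell you that sperm have a competitive advantage with eggs of their own species, giving a real but incomplete barrier at fertilization.

Since you score at two months, I did wonder whether hybrid deaths could produce that pattern. But with 65 of about 70 eggs reaching the eyed stage, only five or so are unaccounted for. Suppose every one was a dead hybrid. With salmon eggs, the salmon male's share would go from about 49 of 65 to 49 of 70, or 70%. With trout eggs, it would go from about 22 of 65 to 27 of 70, or 39%. Even that worst case leaves most of the gap intact.

Using the same pair on both egg types also means that one male simply having more or faster sperm can't explain the reversal. Sampling 27 embryos gives roughly nine percentage points of standard error per batch, so sixteen pairs should comfortably resolve a difference of about forty points. The eggs, or the ovarian fluid around them, are favouring conspecific sperm.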